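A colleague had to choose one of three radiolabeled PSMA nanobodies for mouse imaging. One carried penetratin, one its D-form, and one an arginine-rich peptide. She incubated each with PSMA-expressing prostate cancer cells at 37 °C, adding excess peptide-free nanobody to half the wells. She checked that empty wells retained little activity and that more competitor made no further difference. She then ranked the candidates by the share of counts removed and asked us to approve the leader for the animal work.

Every candidate carries a cell-penetrating peptide, yet every cell tested expresses PSMA. These conjugates can stick to cells without the receptor, and peptide-free nanobody may displace some of that binding too. Her ranking could therefore reward displaceable stickiness. Empty wells have no cell surface on which to reveal this, and a competition plateau does not identify what was displaced. Nor are her figures minimum estimates, since this effect inflates them while incomplete competition lowers them.

Approval should wait for the following work.

1. Most importantly, measure each candidate on PSMA-negative cells both with and without competitor, alongside the same pair of conditions on positive cells. A knockout of her line is best. Keep cell amount, tracer and competitor concentrations, time and temperature equal. Each peptide and stereoisomer needs its own controls.
2. Include the labeled nanobody without any peptide. It should barely bind the knockout and be almost fully blocked on the parent line.
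3. Separate surface from internalized activity with a cold acid wash, and convert counts to percentages of added activity per matched cell amount.
4. Calculate specific binding as (total − blocked) on positive cells minus (total − blocked) on negative cells. Divide by total binding on positive cells to get the specific fraction, carrying through the errors of all four measurements.
5. Compare the blocked values. Similar values support the correction. If more remains on positive cells, competition may be incomplete or the backgrounds may differ, so titrate the competitor on both lines and treat the estimate as approximate.

She can then rank the candidates again. Wherever the competitor leaves negative cells unaffected, her original subtraction stands. If she cannot obtain negative cells, she has ranked only blockable binding.

The evidence for this effect is narrow, and the correction has not been validated. Her knockout wells will show whether it matters for these candidates.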